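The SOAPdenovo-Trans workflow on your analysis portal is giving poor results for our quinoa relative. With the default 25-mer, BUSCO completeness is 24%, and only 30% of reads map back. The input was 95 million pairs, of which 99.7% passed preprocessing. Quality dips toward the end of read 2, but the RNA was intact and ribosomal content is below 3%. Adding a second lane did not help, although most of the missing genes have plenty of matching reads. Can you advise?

My best bet is that the trimming is too light for SOAPdenovo-Trans. At k 25 this can halve its completeness, probably because sequencing errors or leftover adapters fragment the graph. A 99.7% pass rate despite the dip in read 2 suggests that preprocessing did very little, although I can't see the settings for your run. Since the missing genes have plenty of reads, more sequencing won't help, and extra depth also adds erroneous k-mers.

Run FastQC on the reads that actually entered the assembler to look for poor tails and adapters. Correct the raw reads with Rcorrector, then run Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30 as a starting point, even if that costs a quarter of the reads. Normalise to about 50 to 100 times coverage for assembly, keeping the full read set for mapping. If the portal doesn't offer these steps, upload reads that you've already processed.

The next likeliest cause is polyploidy or heterozygosity. Quinoa and several relatives are polyploid, and similar gene copies tangle a 25-mer graph. Try k values of 31, 41 and 55, using the 127mer executable above 31. If you pooled plants, assemble just one if its reads are separable. Correction can erase real differences between copies, so keep uncorrected reads for variant analysis.

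Also check the configuration and output. The maximum read length and insert size should match your library, reverse_seq should be 0 for ordinary paired reads, and you should be scoring the .scafSeq file rather than .contig, ideally after running GapCloser.

To separate these quickly, take 20 million pairs and assemble them three ways: unchanged, cleaned at k 25, and cleaned at k 41. A jump after cleaning points to read quality, while a further gain at the larger k points to similar copies or repeats.

I'd also start Trinity or rnaSPAdes on the cleaned reads now, and switch if either wins. Trinity is much less sensitive to trimming and will probably beat your default run. On strictly trimmed reads, though, SOAPdenovo-Trans can catch up at k 21 or with several k values merged, so compare those too. Aim for over 80% of reads mapping back and roughly 80% BUSCO completeness or better, depending on the tissue. Many duplicated BUSCOs would be expected from isoforms and polyploidy, so avoid collapsing the assembly aggressively.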